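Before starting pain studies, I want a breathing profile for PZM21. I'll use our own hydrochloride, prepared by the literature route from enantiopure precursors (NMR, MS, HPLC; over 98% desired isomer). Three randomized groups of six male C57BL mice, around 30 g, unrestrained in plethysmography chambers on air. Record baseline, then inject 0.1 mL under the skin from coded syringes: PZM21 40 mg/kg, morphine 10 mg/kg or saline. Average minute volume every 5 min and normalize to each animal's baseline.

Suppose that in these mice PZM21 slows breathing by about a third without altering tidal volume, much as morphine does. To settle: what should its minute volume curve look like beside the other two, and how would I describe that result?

Minute volume is breathing rate times tidal volume, so if rate falls by a third and depth holds, I get about two thirds of baseline.

I wonder whether something else in an in-house batch could cause that. A 2% contaminant would be dosed at 0.8 mg/kg, so it would need roughly twelve times morphine's potency to explain the effect. Isomeric purity isn't total purity, but NMR, MS and HPLC leave little room for a substantial unknown, and I have no reason to expect such potency from minor stereoisomers or leftover precursors. PZM21, itself a mu agonist given at a high dose, is much the likelier cause.

I also consider that mice breathe less as they settle into a chamber. That could pull every curve down if baseline is recorded while they are still exploring, so I'd acclimatize them first. The randomized saline group will reveal any remaining drift, so this doesn't undermine the comparison.

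I therefore expect PZM21 to fall to about 65 to 70% of baseline over roughly 10 to 30 minutes and run close to morphine, though onset and recovery may differ. Saline should stay near 100%, perhaps with a brief handling spike and a mild decline. I'd describe it this way: "PZM21 at 40 mg/kg subcutaneously depressed ventilation in mice breathing air, lowering minute volume by about a third through reduced respiratory rate, similarly to morphine at 10 mg/kg." Comparing their safety at equal analgesia will need your pain dose-response data.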